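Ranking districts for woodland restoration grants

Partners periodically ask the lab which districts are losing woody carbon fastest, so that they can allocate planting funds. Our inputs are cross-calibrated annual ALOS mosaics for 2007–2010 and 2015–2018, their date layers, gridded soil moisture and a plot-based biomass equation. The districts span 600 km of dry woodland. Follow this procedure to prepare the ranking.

1. Calculate annual percentage backscatter change for all 16 early–late pairs. This exposes path stripes, which can reorder districts and survive moisture correction, probably partly because of provider adjustments.
2. Within overlapping windows several paths wide, group pixels by days between acquisitions to isolate path combinations.
3. Flag groups whose change statistics fall outside the window's 10th–90th percentiles, since real clearing barely shifts such large areas. Mask areas flagged in most of their windows.
4. Composite each period, weighting years by surviving pairs, so suspect acquisitions count less.
5. Convert to biomass and rank districts by annual loss.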